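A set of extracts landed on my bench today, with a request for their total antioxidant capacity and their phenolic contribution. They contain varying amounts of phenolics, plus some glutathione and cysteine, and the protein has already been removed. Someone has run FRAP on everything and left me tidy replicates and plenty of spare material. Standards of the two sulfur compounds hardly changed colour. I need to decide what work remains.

Those pale standards don't reassure me. Two thiols per phenol can roughly double the FRAP reading, and an unlucky pairing can nearly quintuple it. My phenol-poor extracts are likely to be proportionally worst. Deducting an electron or two per thiol would probably leave bias behind, and I mustn't call the surplus biological synergy.

These magnitudes come from a handful of pure compounds, so I'll check locally. I'll measure phenol and thiol separately and together at several ratios, matching final concentrations, then compute 100 × (mixture − sum)/sum.

To isolate the phenolics, I'll tie up the thiols with mercury(II) acetate before adding FRAP reagent. About 2.5 equivalents is right, but without thiol concentrations I need a dose series, taking the plateau before turbidity appears. The blank should stay put, and a masked standard mixture should fall within about 10% of its phenol alone. Everything touching mercury goes into toxic waste.

Totals will come from CUPRAC, where contributions add up well. Each tube gets 1 mL apiece of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate, then 2 mL diluted extract. I'll wait 30 minutes and measure at 450 nm.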